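A hasty reader takes a tight interval linking a weakly expressed gene to cancer survival as the whole uncertainty. Yet another standard quantification of the same patients can change the conclusion, possibly because, with so few reads, decisions about assigning them matter as much as biology.

Likewise, polymer particles made on one stirrer agree in size from batch to batch, while another model at the same speed setting can give a different size, possibly through its magnetic coupling. Neither error bar includes the choice of tool.

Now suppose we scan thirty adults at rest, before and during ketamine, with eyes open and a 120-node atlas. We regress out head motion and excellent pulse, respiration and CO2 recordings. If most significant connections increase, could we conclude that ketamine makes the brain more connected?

Our tool is the clean-up, and all thirty people pass through the same one. Any artefact that the drug adds and regression misses will recur across them, looking like a dependable increase.

That is probably why ketamine's result can flip. Physiological or tissue regression gives mainly increases, but removing noise components found by independent component analysis, ICA, can give mainly decreases. So excellent recordings don't license the claim. Analyse with and without ICA, and add phase-randomised versions of the ICA and physiological regressors to a tissue model, to see whether merely having more regressors produces the flip. Favour ICA, acknowledging that it can remove neural signal, and report disagreements as pipeline-dependent.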